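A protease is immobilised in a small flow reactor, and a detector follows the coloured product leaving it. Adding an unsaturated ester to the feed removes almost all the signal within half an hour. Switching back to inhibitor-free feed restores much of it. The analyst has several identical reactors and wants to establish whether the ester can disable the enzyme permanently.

Suppose binding is fast and bonding slow: E + I ⇌ EI → E–I. Both complexes are silent, so signal loss cannot time bonding. Washing revives only EI. Assuming saturation and first-order bonding with constant c, exposure for time T leaves a recoverable fraction R = exp(−cT). If 1/c is several hours, brief exposure looks reversible.

Therefore, expose separate reactors for about 1 and 12 hours, stability permitting, and wash. Obtain R by dividing each settled signal by that of an equally aged vehicle reactor. Substantial, constant R supports reversibility over that interval, whereas R approaching zero suggests slow irreversible inactivation.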